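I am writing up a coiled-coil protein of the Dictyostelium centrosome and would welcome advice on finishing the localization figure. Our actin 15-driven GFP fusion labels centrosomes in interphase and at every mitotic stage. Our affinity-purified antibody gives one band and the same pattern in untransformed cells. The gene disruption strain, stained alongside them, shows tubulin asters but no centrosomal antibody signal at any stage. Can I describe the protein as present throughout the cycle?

The blank centrosomes in your disruption strain are what matter most. They show that the staining depends on your gene at every stage, so you can describe the protein as present throughout the cycle.

Agreement between an overexpressed fusion and an antibody can mislead when excess protein prolongs apparent residence and the antibody also recognizes some permanent centrosomal component. Such a component would still stain in the disruption strain. Yours shows nothing, and your untransformed cells contain native amounts of protein, so neither explanation accounts for their signal. You do not need a knock-in for this claim, and permanent residence is unsurprising for a structural protein.

Finish the figure in the usual way. Stage untransformed cells by tubulin and DNA, and show interphase and each mitotic stage. Place the disruption strain beside them with identical exposure and contrast settings. Give the number of cells examined and the fraction labeled at each stage, and include the blot. Base the conclusion on the validated staining, with the GFP images as support.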